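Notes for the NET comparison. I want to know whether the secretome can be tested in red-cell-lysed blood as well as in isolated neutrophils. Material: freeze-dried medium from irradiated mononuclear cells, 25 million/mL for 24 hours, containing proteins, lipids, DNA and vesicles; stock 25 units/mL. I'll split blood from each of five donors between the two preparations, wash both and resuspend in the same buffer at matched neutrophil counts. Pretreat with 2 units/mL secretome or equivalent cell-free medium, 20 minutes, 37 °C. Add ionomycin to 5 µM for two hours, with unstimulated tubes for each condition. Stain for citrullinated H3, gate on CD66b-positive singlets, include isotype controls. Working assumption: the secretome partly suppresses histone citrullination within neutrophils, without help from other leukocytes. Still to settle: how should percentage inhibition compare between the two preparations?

I'm taking an assay built around purified neutrophils into a mixed leukocyte suspension, so I need to ask what it relies on. It needs responsive neutrophils, extracellular calcium, enough free ionomycin and a way to identify the responding cells. Washing both preparations into the same buffer removes the plasma and released haemoglobin and equalizes calcium. Ionomycin acts directly on the neutrophil, and the CD66b gate excludes mononuclear cells. Eosinophils remain in that gate, but usually make up only a few percent.

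My first concern is that the extra cells might soak up ionomycin or the active secretome components. At matched neutrophil counts, lysed blood holds roughly one and a half to two times as many leukocytes, plus some residual platelets and ghosts. To change the comparison, these would have to remove a substantial share of the available dose. With washed cells and a strong 5 µM stimulus, I'd expect a modest shift at most, and each preparation has its own stimulated control.

I also wonder whether the secretome's proteins and vesicles could bind the lipophilic ionomycin and mimic inhibition. The secretome is at 8% of stock strength, and the equivalent medium matches any protein supplied by the medium itself. Cell-derived material alone would therefore have to capture much of a micromolar dose, which seems unlikely. It would also be present equally in both preparations, so it bears more on mechanism than on this comparison.

Under my working assumption, then, I expect similar partial inhibition in both preparations, within donor and assay scatter, and lysed blood should be a usable substitute. Absolute citrullinated H3 positivity may differ with handling, so I'll subtract each condition's unstimulated value and calculate inhibition as 100 × (1 − secretome response/medium response) within each preparation. I'll compare those values donor by donor, expecting paired differences near zero.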